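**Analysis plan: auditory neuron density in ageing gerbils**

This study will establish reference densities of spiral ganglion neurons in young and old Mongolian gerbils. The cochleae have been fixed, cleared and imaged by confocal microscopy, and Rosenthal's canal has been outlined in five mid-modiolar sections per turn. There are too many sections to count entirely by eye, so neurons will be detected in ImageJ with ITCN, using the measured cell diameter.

We will use the UC Santa Barbara release of ITCN at threshold 0.1. The official ImageJ website's release reportedly lacks this setting and runs at 0.0, which can inflate counts by more than half even when cell size is entered correctly. Its approximate correction, multiplication by 0.63, has limited support and applies to guinea pigs, so we will not borrow it. Instead, a blinded observer will count a subset of identical areas from every turn, and the manual total divided by the automated total will provide our calibration. We will report the source, threshold and factor.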